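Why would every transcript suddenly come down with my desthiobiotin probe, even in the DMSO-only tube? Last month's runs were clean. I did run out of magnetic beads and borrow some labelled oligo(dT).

The borrowed beads are almost certainly the cause. If the label says oligo(dT), they capture RNA by pairing with poly(A) tails, so essentially every mRNA comes down whether or not it carries your probe. Desthiobiotin needs streptavidin beads, and the two can look identical in the tube.

Check the bottle, then repeat with the same streptavidin beads you used last month. Run DMSO and probe samples side by side, and check one abundant mRNA by qPCR before making libraries. The DMSO signal should fall back to its old level. If you can't get magnetic ones quickly, streptavidin agarose works with gentle spins or spin columns, though it may need extra washes. If what you borrowed was actually biotinylated oligo(dT) used with streptavidin beads, it has the same effect, so leave it out.

This run can't tell you anything about binding, but you may be able to rescue the samples. The crosslinks are covalent, assuming this is a crosslinking probe, so you can release any RNA still on the beads in water at 70 to 80 °C for two minutes. Pool it with the eluate and any saved flow-through, clean it up to remove free biotin from your elution buffer, and recapture on streptavidin. Without the flow-through you'll have mostly polyadenylated RNA, so use leftover input or fresh samples for comparisons with last month.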